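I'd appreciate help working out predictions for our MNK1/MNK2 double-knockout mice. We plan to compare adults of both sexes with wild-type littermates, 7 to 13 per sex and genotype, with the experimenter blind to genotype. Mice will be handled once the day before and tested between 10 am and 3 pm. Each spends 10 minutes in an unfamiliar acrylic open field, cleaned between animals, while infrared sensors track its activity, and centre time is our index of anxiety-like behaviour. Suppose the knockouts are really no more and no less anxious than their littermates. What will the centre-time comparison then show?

Centre time depends both on willingness to enter exposed space and on the movement that takes a mouse there, so equal anxiety predicts equal scores provided that nothing else substantially changes exploration.

The main possibility to consider is that the knockouts move less and therefore reach the centre less often. However, centre time is a share of a fixed ten minutes. A mouse that follows similar routes somewhat more slowly makes fewer crossings but spends longer on each, leaving that share roughly unchanged. A misleading deficit would require marked inactivity, such as long spells sitting in a corner. Mice lacking MNK1 and MNK2 lose eIF4E phosphorylation at serine 209, but they are viable, develop normally and have no gross motor impairment, so inactivity on that scale is unlikely. The infrared record will also show distance travelled and time immobile directly.

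Unfamiliar surroundings, brief prior handling and daytime testing could keep centre time low in every animal. These are ordinary conditions for the assay, though, and they apply equally to both sets of littermates, giving no particular reason for the genotypes to separate.

The comparison should therefore show similar centre times in knockouts and wild types, with differences no greater than sampling variation. Both groups will spend most of the session near the walls, individual scores will overlap widely, and any sex difference should appear in both genotypes alike.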